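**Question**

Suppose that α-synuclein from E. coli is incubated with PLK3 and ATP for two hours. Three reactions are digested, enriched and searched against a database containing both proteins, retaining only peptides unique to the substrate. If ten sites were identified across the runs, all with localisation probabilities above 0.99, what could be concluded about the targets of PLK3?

**Model answer**

Autophosphorylated kinase peptides are not a concern, because only sequences unique to the substrate are retained. The weakness is that a change is being inferred without a baseline. A measurement can establish exactly what is present while saying nothing about how it got there, so unrelated signals get credited to the treatment.

Here the scores locate each phosphate, but the substrate is merely assumed to yield none by itself. Bacterially expressed protein can give phosphosites without added kinase, possibly through host activity, contamination or carryover. These can account for half a list, so ten may be a serious overcount. Evidence from different laboratories is inconsistent, making a local check necessary.

The only supported conclusion is that ten sites were detected. Attribution requires incubating the same batch with ATP alone, at least in triplicate because background appears irregularly, and using identical digestion, enrichment and measurement. Only sites whose normalised peak areas reproducibly exceed these controls should be called PLK3 targets, with control results reported beside each.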